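Dear student,

The outer ten micrometres of a half-millimetre cartilage sphere hold only about an eighth of its cells. Thawing can kill that layer and leave overall viability looking respectable, although the spheres will later fuse with poor seams wherever those dead surfaces meet.

Similarly, yeast with partly unprotected chromosome ends can grow at a normal rate while a minority of cells carries long stretches of easily mutated DNA. In both, a figure describing the whole obscures one distinctive part. That brings me to your timetable.

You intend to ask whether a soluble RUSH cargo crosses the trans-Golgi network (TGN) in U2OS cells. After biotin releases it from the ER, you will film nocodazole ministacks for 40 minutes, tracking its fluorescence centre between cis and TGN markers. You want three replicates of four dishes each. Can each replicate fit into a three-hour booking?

Your centre describes the whole stack, and TGN cargo is the part it may obscure. Unlike those damaged cells, this cargo could be the majority and still be missed, since a cis pool drags the average back to the trans-Golgi. Your films might end on a plateau resembling bypass. HeLa cells can show this at 25–40 minutes, though not in everyone's hands, so check it in U2OS.

Book about five hours instead, allowing at least 60 minutes per dish, and stop once the ER is empty while Golgi signal remains. Reserve parallel dishes for immunogold electron microscopy during any plateau, to count cis and TGN cargo separately. Leave time also to add a site for furin, a mainly TGN protease, and test whether the secreted cargo is cleaved.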